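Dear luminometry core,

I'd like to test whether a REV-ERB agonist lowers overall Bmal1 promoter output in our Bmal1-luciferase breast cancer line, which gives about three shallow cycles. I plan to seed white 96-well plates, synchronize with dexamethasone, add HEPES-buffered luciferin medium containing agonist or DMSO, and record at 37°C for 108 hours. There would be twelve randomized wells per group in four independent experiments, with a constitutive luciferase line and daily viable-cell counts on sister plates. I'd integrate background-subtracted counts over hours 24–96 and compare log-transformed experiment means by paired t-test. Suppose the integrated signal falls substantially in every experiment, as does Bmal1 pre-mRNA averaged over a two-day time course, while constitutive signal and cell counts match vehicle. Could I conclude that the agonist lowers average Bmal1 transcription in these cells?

With a circadian reporter, an apparent fall in output can really be a change in timing. A phase shift or longer period could mislead at a single time point, but your 72-hour window spans about three cycles, and the rhythm is shallow, so unmatched portions of a cycle should contribute little. Loss of synchrony would flatten the peaks and fill the troughs without substantially lowering the integral. Neither readily explains a large, consistent drop.

Light output also depends on luciferase activity, ATP, oxygen and cell number, which matters because some REV-ERB agonists impair metabolism or viability. An unchanged constitutive signal and matching viable-cell counts argue against those explanations. The constitutive line might not mirror the reporter perfectly, but the pre-mRNA result is independent of luciferase chemistry. It also addresses the possibility that the promoter fragment or its integration site behaves differently from the native gene. Because pre-mRNA is short-lived, it tracks transcription closely, and averaging over two days protects it from phase effects. Faster splicing could lower pre-mRNA, but would not explain the matching fall in the promoter reporter.

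Dexamethasone and the medium change cause early transients, but both groups receive them and you exclude the first day. Decay of the agonist during recording would tend to shrink the effect. Pairing log-transformed experiment means suits a proportional change between runs of different brightness. The compound could act partly through targets other than REV-ERB, but your conclusion concerns what it does to Bmal1 transcription and doesn't depend on which receptor is responsible.

Go ahead as planned. If the results come out as you describe, the risk that timing, toxicity or reporter chemistry explains them is low, and I would be confident concluding that the agonist lowers average Bmal1 transcription in these cells under your recording conditions.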